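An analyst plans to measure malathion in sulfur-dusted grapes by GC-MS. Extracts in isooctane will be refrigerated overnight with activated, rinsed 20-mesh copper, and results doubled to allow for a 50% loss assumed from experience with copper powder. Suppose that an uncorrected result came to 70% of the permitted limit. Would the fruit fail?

The verdict depends on a factor obtained with other material. Such factors project their source's behaviour onto everything they touch. Thus a laboratory-adapted avian reovirus, possibly through its higher titer, leads sequencers to expect too many reads from field isolates.

Here powder sets the expectation, so doubling probably restores malathion that was never lost, condemning acceptable fruit.

Heavy powder losses should not be assigned to coarse, acid-activated, well-rinsed granules, which give roughly 85% recovery from solvent. At that recovery, the sample would stand near 82% of the limit. Grape extracts may behave differently, so no failure can yet be declared. Treat spiked extracts in triplicate, subtract native malathion, and base any cleanup correction on their response relative to untreated spikes.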